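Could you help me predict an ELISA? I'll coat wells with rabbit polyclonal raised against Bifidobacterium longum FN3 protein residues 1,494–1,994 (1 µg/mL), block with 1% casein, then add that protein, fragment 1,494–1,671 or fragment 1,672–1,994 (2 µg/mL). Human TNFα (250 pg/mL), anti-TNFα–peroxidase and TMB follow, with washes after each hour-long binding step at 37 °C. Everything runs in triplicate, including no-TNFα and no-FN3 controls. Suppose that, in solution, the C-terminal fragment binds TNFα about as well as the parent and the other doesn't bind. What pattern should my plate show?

I start with what a sandwich ELISA was built for: antigens with room for two partners, held by antibodies tightly enough to survive washing. Here each FN3 construct must be captured, leave its TNFα site exposed and keep hold of the cytokine.

Could the antibody miss a fragment? A false negative would require it to largely ignore 1,672–1,994, or almost always grip it across the binding site. But that fragment contains 323 of the immunogen's 501 residues and is folded well enough to bind TNFα. A polyclonal should recognise several epitopes on it and present it in several orientations, so I expect some difference in signal rather than its loss. Poor capture of the shorter fragment wouldn't change my prediction, since it doesn't bind anyway.

I'm less sure about signal strength. TNFα at 250 pg/mL is only about 5 pM trimer, and whatever binds must survive washes and an hour with conjugate. A complex lasting only minutes would be lost, although trimeric TNFα can gain some stability by bridging or rebinding neighbouring FN3 molecules. Without binding kinetics I can't predict an absorbance, but this limitation should affect both binders similarly, and the parent wells will reveal it.

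So I expect the parent and fragment 1,672–1,994 to give broadly comparable, possibly modest, signals above background, with fragment 1,494–1,671 level with the no-FN3 control and the no-TNFα wells near blank. I wouldn't read a small difference between the positives as a difference in affinity, because capture may differ and equal masses supply about 1.5 times as many C-terminal molecules. If even the parent is blank, I would titrate TNFα upwards before concluding anything about either fragment.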